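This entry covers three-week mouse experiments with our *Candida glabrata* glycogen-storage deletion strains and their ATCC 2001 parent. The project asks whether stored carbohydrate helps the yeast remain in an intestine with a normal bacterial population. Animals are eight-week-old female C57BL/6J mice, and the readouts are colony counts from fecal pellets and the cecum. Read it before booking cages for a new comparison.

The usual first move is to order antibiotic water to secure high counts. However, even one drug disrupts bacterial competitors and could mask a fitness defect. Use these steps under your approved animal protocol.

1. **Pilot the parent strain in several untreated cages.** Support for three-week carriage is limited to one facility. Mice elsewhere can clear comparable doses within days, or most of a twentyfold lower dose within two weeks. The cause is unknown, and using the reference strain is no guarantee.

2. **Provide standard chow and plain water from arrival.** Acclimate mice in filter-top cages and avoid immunosuppression, so the yeast meets normal resistance.

3. **Gavage 10⁸ cells once, on day 0.** Give separately housed controls buffered saline to reveal contamination or resident yeast.

4. **Collect individual stools on days 1, 3, 7, 10, 14, 17 and 21.** Look for a late plateau, because early positives may be inoculum in transit. Harvest the cecum, the main site of carriage, on day 21.

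5. **Plate weighed samples on chromogenic Candida agar, including undiluted homogenate.** Cecal carriage is around 10³ CFU/g, so demanding 10⁵ would reject a working model.

6. **Calculate the burden and detection limit.** CFU/g equals colonies × dilution factor × homogenate volume ÷ (plated volume × grams of sample). For 40 mg in 0.4 mL with 0.1 mL plated, the one-colony limit is 100 CFU/g. Add plates or reduce buffer if counts are sparse.

7. **Accept the pilot only if most mice plateau and are positive on day 21, with negative controls.** Otherwise, check inoculum viability and the detection limit, remembering that the loss may be real.

8. **Reserve ampicillin, at 1 mg/mL in drinking water, for confirmed clearance or work needing high burdens.** Results will then describe a changed microbiota.

9. **Compare strains by fraction positive as well as log CFU/g.** A defect may show up as clearance. Pilot again before changing isolate, mouse strain, supplier or diet, or going beyond three weeks, because carriage under those conditions is not established.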